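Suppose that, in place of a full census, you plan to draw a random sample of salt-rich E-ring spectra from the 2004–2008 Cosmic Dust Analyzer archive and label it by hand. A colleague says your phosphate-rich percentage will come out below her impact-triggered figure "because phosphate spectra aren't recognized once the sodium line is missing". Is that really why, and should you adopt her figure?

**Cause.** Her explanation is possible but has not been demonstrated. The gap itself is real, and random sampling inherits it: recognized phosphate-rich spectra are concentrated in impact-triggered recordings, leaving the whole-class percentage almost threefold lower. The same pattern would appear if these grains simply set off the impact trigger more readily.

**Check.** Cut impact-triggered spectra of each subtype just after the Na⁺ line at 23 u. Have someone who hasn't seen the labels classify them again. If the subtypes survive equally well, prefer the whole class.

If the losses are mainly phosphate-rich, try restricting to impact-triggered spectra first. Then search ion-triggered spectra outside the salt-rich class for peaks at 125, 165 and 187 u (±1 u), calibrating without 23 u. Finding about pN(1−f)/f supports restricting, while finding none favors the whole class. Here N is the archive's impact-triggered salt-rich count, p is their phosphate-rich fraction, and f is their fraction of the class.

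**Action.** Report both percentages, as a range if you cannot run the check, and base your claims on what holds for both.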